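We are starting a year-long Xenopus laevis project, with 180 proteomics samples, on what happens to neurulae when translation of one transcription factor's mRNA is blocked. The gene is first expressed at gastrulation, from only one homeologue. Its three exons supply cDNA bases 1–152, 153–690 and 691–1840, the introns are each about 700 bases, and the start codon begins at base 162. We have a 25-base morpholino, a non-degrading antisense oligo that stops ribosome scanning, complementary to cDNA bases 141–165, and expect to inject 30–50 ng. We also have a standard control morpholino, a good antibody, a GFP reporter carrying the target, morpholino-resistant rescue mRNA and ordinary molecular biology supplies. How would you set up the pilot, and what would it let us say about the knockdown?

The knockdown will be recorded as a band intensity on a western blot. That band requires transcription, splicing and translation, so its loss alone does not identify the step that failed. Maternal protein and a second homeologue are unlikely complications, given the stated expression.

The target covers the start codon, but also straddles a junction, with twelve bases in exon 1 and thirteen in exon 2. The full site therefore exists only after splicing, which suits a translation blocker. However, each half lies against a splice site in the precursor. Such short matches should bind weakly, but 40 ng in roughly a microlitre is about 5 µM, so mis-splicing remains a risk. Skipping exon 2 would remove the start codon. The protein would vanish, the reporter would be silenced and rescue would work, exactly as with translation blocking.

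RT-PCR could separate these explanations, but its signal also has prerequisites. The RNA must be extracted and then copied through the target site. Picomoles of stable morpholino are present, and any that accompanies the RNA could bind and obstruct reverse transcriptase. This would selectively hide correctly spliced message, while sparing precursors and skipped products. A clean translation blocker could thus appear to disrupt splicing. Whether enough survives extraction is uncertain, but easily tested.

The pilot should compare uninjected, control morpholino, 30, 40 and 50 ng, and rescued embryos across three clutches, scoring neurula protein and phenotype and confirming reporter silencing. Sibling RNA should be DNase-treated, randomly primed and assayed for intron 1 retention, an exon 1–3 product shortened by 538 bases, and abundance within exon 3. The same assays should be run on uninjected embryos given an equal morpholino dose at lysis. Changes reproduced there can arise in the tube, whereas changes beyond that control point to the embryo.

Protein loss with RNA matching that control would strongly support translation blocking, and justify proteomics at the lowest effective, rescuable dose. Excess aberrant RNA would support only a knockdown of mixed mechanism. Neither outcome would make every proteomic change target-specific.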